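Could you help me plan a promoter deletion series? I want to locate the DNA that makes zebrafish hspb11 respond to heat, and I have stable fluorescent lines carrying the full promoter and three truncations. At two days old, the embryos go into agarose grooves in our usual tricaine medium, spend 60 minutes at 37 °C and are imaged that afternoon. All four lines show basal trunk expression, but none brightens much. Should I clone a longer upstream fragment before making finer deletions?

The usual approach is to anesthetize, align and heat the embryos, trusting temperature to act directly on the promoter. However, mild warming appears to induce the hspb11 reporter through muscle hyperactivity. Tricaine suppresses that activity, and its presence for the heating hour alone can make a working construct look unresponsive. Postpone the cloning and establish a response in your full-length line.

1. Divide siblings at 48 hours post-fertilization into four groups of 20–30: heated and unheated without anesthetic, and heated and unheated with about 640 μM tricaine for that hour.
2. Replace the grooves with small wells that allow movement, and give the heated groups one hour at 37 °C. Check that the drug-free embryos move more when warmed. Leaving their muscles active is the change that matters most.
3. Rinse all groups and return them to rearing temperature. After 4–5 hours, immobilize them for imaging and measure the trunk in a consistent orientation. You can pool muscle and notochord.
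4. Divide mean heated fluorescence by mean unheated fluorescence within each anesthetic condition. Expect a value above one without tricaine and close to one with it.
5. Examine birefringence under polarized light to assess damage separately. Brief warming should leave the muscle looking intact. If increased activity is hard to see, look for taller or more frequent spikes with a muscle calcium indicator in unanesthetized embryos.
6. Once the full promoter responds, repeat with the truncations and look for where induction is lost.

Bear in mind that any element you find may sense a consequence of muscle activity. The heat evidence is limited to one line, one anesthetic and one regimen, and it leaves room for Hsf1 or other tricaine effects. Before claiming a mechanism, check whether an independent means of paralysis also removes the response.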